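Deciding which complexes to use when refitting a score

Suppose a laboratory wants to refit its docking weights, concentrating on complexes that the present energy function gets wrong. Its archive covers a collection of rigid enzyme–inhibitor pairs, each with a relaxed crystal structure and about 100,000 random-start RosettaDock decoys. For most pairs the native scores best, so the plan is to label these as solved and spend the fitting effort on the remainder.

The "solved" labels need a harder test, because a refit cannot penalise false funnels missing from its data. Short searches stay near their starting placements and can leave basins deeper than the native unvisited. Further cluster refinement only revisits known basins, and two halves of an archive can share the same omissions.

Rebuild each competitor set with unbiased, low-resolution, rigid-body replica exchange, in which hot replicas escape and cold ones explore bound poses. Use three temperatures with roughly 25% swap acceptance and a restraint against drifting. Make four randomly started runs of five million steps, with swaps and snapshots every 1,000, capping the contact reward at −10 in two runs. Low-resolution ranking is unreliable, so refine all snapshots except those from the hottest level or with interchain scores above +10. Compare their interface energies with 1,000 matching refinements of the same monomers placed natively.

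Send any complex with a clearly deeper false basin for refitting. Label one provisionally solved only when binding and unbinding recur, runs agree, and the native remains clearly lowest. Leave the others undecided.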